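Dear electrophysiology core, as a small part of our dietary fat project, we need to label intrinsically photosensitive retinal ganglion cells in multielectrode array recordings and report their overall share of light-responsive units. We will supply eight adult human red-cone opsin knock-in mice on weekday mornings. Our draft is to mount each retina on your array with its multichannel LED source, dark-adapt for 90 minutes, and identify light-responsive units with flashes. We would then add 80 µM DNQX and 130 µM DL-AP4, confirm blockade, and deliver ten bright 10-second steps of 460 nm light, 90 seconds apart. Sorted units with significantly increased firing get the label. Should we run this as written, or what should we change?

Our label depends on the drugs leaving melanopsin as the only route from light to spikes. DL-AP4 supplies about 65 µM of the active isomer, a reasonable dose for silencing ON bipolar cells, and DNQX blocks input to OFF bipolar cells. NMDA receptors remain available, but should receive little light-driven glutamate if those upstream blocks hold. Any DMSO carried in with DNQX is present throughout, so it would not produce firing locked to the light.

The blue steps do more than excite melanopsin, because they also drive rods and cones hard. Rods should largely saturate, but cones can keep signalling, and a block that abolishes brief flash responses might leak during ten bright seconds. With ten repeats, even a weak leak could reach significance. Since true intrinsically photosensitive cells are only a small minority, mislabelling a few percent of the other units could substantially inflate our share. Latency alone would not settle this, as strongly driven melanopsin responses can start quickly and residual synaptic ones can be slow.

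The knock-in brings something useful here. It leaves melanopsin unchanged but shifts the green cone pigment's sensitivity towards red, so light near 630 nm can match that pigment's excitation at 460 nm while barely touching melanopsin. When the drugs take hold, though, ganglion cells also lose the excitation that keeps them near threshold. Leakage can be checked when we confirm blockade, but what happens to a cell with little melanopsin if the block holds? It may never spike. The same pigment shift lets us look for it before the drugs, using lights that cones cannot distinguish but melanopsin can.

How many cells this recovers is something only trying it reveals. In the little experimental data available, blockade alone can yield roughly a third of the combined total, with little overlap between the tests, although experience across laboratories is mixed.

We should therefore guard against undercounting by adding drug-free, interleaved ten-second steps of melanopsin-high and melanopsin-low light, matched for both cone opsins and both saturating rods. Score extra late firing to the high spectrum without an equivalent onset increase, then run the blockade test, and give a putative label to units passing either. We should include a long red step when confirming blockade, and count each test's positives separately to check whether the shortfall holds on this rig.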